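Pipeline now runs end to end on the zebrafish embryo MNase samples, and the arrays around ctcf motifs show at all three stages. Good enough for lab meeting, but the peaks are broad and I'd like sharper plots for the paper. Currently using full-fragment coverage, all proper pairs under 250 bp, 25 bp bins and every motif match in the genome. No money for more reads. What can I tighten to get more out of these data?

Switch from full-fragment coverage to fragment midpoints first, since each fragment currently smears its position over about 150 bp. Narrow the inserts to roughly 135–165 bp, adjusting to your mononucleosome peak. In deepTools, use bamCoverage with --MNase, those length limits and --binSize 1, then 5 bp bins in computeMatrix and about 15–20 bp of smoothing.

The other big gain is site selection, because most genomic motif matches are unbound and dilute the arrays. Keep those overlapping published embryonic CTCF ChIP peaks, or ATAC peaks from similar stages. Failing that, take the top few thousand by motif score. Remove repeats and poorly mapped regions, which are plentiful in zebrafish, and avoid choosing sites by the MNase pattern itself, as that is circular.

Centre every site on the same motif base and include strand in the BED file, so that asymmetric features line up. Try each change on one stage to see what helps, then apply identical settings and sites to all three.

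If the curves get noisy, pool agreeing replicates or relax to 120–180 bp. Compare insert distributions before interpreting stage differences, since digestion affects sharpness too. Some breadth will remain, especially further from the motif, because positions really vary between cells. A plot of fragment length against midpoint position would make a good extra panel from the same reads. If your digests were light and unfixed, check it for nearly nucleosome-sized fragments on the motif, which may be bound CTCF or fragile nucleosomes. This varies between protocols and may not hold in zebrafish, but if you see them, plot them separately and use longer inserts, roughly 162–188 bp, for the arrays.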